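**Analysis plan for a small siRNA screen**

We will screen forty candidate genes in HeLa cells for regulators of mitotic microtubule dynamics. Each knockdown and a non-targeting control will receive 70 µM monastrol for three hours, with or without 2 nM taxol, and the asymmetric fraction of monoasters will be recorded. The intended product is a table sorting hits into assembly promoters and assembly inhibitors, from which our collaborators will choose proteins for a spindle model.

**Primary classification.** Every knockdown with increased, taxol-rescued asymmetry will enter a single category, "involved, direction undetermined". Listing these hits as inhibitors could put the wrong sign into the model, since depletion of the assembly promoter DRG1 meets the same criteria in HeLa cells.

**Growth speed.** As laboratories report differing results, we will test the conventional interpretation locally. For each hit, EB3 comets will be tracked in depleted and control mitotic cells in parallel. Faster plus-end growth will be recorded only where comets are faster, in a column separate from protein function.

**Direction.** Purified candidates will be tested for tubulin polymerisation against buffer and BSA, using non-assembling controls to detect promotion and assembling controls to detect inhibition. Cold stability will be assessed by pelleting. Cells will be chilled on ice for one hour and rewarmed, and prometaphase spindle volume will be followed from time zero, because remnants can seed recovery.

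**Release.** Collaborators will receive all hits, and we will attach a promoter or inhibitor designation to those whose biochemical and cellular results agree.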